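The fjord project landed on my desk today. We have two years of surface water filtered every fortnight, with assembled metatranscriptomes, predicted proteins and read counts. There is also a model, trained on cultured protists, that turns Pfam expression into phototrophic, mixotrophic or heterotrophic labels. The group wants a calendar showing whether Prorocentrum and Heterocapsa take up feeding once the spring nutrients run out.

These species profiles will come from matching a mixture of transcripts to reference sequences. Whatever the reference lacks drops out and looks switched off. My calendar could therefore show a summer switch with one database and none with another. I am tempted just to vary cutoffs and read depth, but every such run would inherit the same gaps. The job needs two separate binnings.

I will use EukProt and PhyloDB, check their coverage of our species, and add transcriptomes for missing fjord taxa. I must note shared source transcriptomes, since agreement built on those tells me less. Then I will search the proteins against each database with identical settings. Best hits above 90% identity will do to start, although that cutoff is unvalidated.

For every species, sample and database, I need a Pfam profile restricted to the model's features, with missing ones set to zero and the training scaler applied. Only profiles passing the model's completeness rule, here more than 800 expressed Pfams, get classified. Each month takes the majority call within each database, and I will flag ties.

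The two calendars go side by side, with different marks for disagreement and insufficient data. A switch in only one stays unresolved while I compare the bins' contigs and detected features.

Even matching calendars could be wrong. Within each bin I will sum transcripts per million by KEGG pathway and follow photosynthesis and carbon fixation against digestion, fatty acid degradation and autophagy. Every call must face those curves and the species' known biology. Phototrophs run catabolism too, so it only hints at feeding, and a lack of mixotrophic labels will not exclude mixotrophy.

I will report a predicted shift only if it survives both binnings and fits the pathways. Evidence on how often databases disagree is thin, so I must look for myself. Confirmation would take feeding measurements.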